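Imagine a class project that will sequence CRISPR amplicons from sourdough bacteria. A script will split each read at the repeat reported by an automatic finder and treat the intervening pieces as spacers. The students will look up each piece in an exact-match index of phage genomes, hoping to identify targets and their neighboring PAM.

What could hide real targets?

A truncated repeat leaves extra bases on every piece, spoiling exact matches and shifting flanks. CRISPRCasdb misplaces about eight bases in one Leptospira interrogans serovar Lai cluster. How often sourdough annotations do so is unknown.

How would you notice?

Compare distinct, identically oriented spacers from one repeat family, looking for a block that nearly all share at either end.

What should you do then?

Restore the full repeat, a sensible step whose payoff awaits testing. Give the block back to it, split the reads again, and search.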